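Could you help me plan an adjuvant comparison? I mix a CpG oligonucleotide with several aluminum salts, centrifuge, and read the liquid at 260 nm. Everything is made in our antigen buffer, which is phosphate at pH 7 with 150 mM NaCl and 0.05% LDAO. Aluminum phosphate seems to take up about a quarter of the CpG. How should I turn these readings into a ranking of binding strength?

These readings fall whenever CpG leaves solution, whether or not aluminum holds it. LDAO at 0.05% can remove CpG, apparently by precipitation, even in clear saline at pH 7. Negatively charged aluminum phosphate should bind little, so suspect the detergent first. The evidence is limited and labs differ, so check your own buffer.

1. Prepare replicate aluminum-free CpG tubes with no LDAO, your antigen's carryover level and 0.05%.
2. Incubate and spin them like your samples, then read against matched blanks.
3. Calculate recovery by dividing each supernatant concentration by the detergent-free value. This reference matters most, because a control containing LDAO can lose CpG too.
4. If recovery is low, omit buffer components singly to confirm the cause. Reduce LDAO as antigen solubility allows.
5. Only where recovery is complete within replicate error, add aluminum and calculate bound fraction = 1 − (supernatant concentration/control concentration).

Rank the adjuvants under those conditions, and compare the order with their zeta potentials without CpG. Recheck recovery after adding antigen.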